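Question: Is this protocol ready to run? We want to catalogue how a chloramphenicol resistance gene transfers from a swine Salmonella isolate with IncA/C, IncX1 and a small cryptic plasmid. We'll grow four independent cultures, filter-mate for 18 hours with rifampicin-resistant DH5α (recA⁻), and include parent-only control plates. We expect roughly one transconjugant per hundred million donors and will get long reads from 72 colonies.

Best answer: You're replicating the cultures, but a very uncommon event is being caught in just one kind of cell. Down at that frequency, what grows may owe its existence to a transposition or fusion, and different recipients can return quite different sets of products. That can happen even between recA⁻ strains giving similar colony counts. The cause isn't known, and labs don't all see it, so you need to find out for your isolate.

Your reads could describe DH5α's products perfectly and still leave a major route out of the catalogue. Agreement among the four cultures wouldn't warn you.

Before starting, add counterselectable HB101 and a non-K-12 laboratory strain, and split every donor culture three ways. Pick six colonies per mating. That still makes 72, with 24 per recipient. Type the gene and all three replicons, compare the assemblies with the donor's, and tabulate by recipient, adding a fourth strain if they conflict.

Also schedule a second round. Put examples of each product into the same plasmid-free host by transformation, and mate them with a shared recipient and the one they came from. If the frequency soars, your original figure probably reflected a rare rearrangement followed by easy conjugation. If nothing transfers, suspect a helper and state your detection limit.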